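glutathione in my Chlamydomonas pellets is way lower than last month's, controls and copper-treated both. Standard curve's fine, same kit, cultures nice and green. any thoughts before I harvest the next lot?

I'd suspect sample handling first, since both groups dropped and the standards skip extraction. Harvest quickly, drain well, and either snap-freeze or lyse straight away in fresh, cold 5% sulfosalicylic acid (or your kit's acid). Slow handling oxidises GSH, while incomplete lysis lowers total glutathione too.

Next likeliest is culture state. Match last month's density, light and time of harvest, since green cultures can still differ a lot, and check that you normalised the same way.

Before the big harvest, split one control culture between your usual prep and immediate acid extraction with bead beating, spiking a duplicate of each with GSH beforehand. Poor recovery means loss or assay interference, so check that the standards contain matching acid. A higher yield with beads implicates your usual prep. If both stay low with good recovery, look to the cultures.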